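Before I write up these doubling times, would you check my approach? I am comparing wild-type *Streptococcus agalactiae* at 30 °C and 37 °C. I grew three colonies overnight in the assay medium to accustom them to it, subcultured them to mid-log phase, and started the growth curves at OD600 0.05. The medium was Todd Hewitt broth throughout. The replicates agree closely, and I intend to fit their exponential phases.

Growth curves reflect whatever population the starter delivers. When this species is precultured in chemically defined medium, that population can become enriched for mutants of the fatty acid synthesis repressor FabT within one to three overnights. Your cells were in Todd Hewitt at every stage, where that selection has not been seen, so you have no reason to change the preculture or add sequencing. Go ahead as planned. Subtract the blank, fit ln(OD) against time over the straight region, and divide ln(2) by the slope. Report the mean and spread at each temperature.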